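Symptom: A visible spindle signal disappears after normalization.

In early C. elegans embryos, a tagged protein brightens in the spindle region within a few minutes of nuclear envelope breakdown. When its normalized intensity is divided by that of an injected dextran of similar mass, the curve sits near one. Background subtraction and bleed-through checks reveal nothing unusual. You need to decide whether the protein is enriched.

Likely cause: The denominator is rising too. Dextran builds up in the spindle region after breakdown, and any fold increase in it reduces the corrected protein signal by the same factor. Ordering another size probably will not help, as different sizes build up nearly simultaneously.

Check: Plot the dextran spindle-to-cytoplasm ratio by itself. A rise clearly above one disqualifies it as a baseline.

Fix: Switch to nonreactive polyethylene glycol (PEG) with a red dye. For a 70 kDa protein, 20–40 kDa is a reasonable but unvalidated starting range. Allow at least three hours after gonad injection. PEG's lack of accumulation rests on little evidence, so verify that your conjugate stays out of intact pronuclei and later levels off near one, as free GFP does.

Mask centrosomes and compute N = S/B for each channel, where S is mean spindle intensity and B is mean embryo intensity before pronuclear growth. From the PEG plateau onward, use E = N_protein/N_PEG.

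Interpretation: E should resemble N_protein, and a large gap warrants another tracer check. Values above one indicate enrichment, which may still be nonspecific.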